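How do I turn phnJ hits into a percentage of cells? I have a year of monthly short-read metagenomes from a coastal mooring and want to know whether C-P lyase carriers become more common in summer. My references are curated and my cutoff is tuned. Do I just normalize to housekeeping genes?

Count the required partners phnI and phnM first. Even with your precautions, phnJ can come out roughly tenfold above a partner and trend the other way, probably because short reads from other proteins match it.

For each gene, divide hits by length and mean copies per carrier, then by the mean length-normalized count of several universal single-copy genes. Check that all three give similar fractions, lineages and seasonal patterns. Recount using shared lineages, and claim a summer increase only if it is unanimous. If they still differ, report everything, provisionally favoring the lower, taxonomically sensible values.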